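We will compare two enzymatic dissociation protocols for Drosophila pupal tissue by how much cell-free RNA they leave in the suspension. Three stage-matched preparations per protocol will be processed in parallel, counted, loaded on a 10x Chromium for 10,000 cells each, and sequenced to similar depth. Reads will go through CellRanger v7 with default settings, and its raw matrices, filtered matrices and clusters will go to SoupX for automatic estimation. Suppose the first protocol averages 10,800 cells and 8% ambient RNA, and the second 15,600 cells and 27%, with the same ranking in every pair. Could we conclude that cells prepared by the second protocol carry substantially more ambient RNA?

Stage matching, parallel processing and similar depth remove the obvious confounders, and the repeated ranking argues against one bad preparation. They do not exclude an analysis error that recurs with one protocol.

Consider the cell counts. Both protocols were loaded for 10,000 cells, yet the second returns 15,600, which is 56% above target and 4,800 more than the first. Either its suspensions were consistently undercounted, or many called barcodes are not intact cells. Undercounting is possible with small pupal cells. However, CellRanger v7 estimates the expected cell number automatically by default, and can admit debris or empty droplets when these are poorly separated from cells with little RNA.

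That matters because SoupX accepts the filtered barcodes as cells and estimates contamination from marker genes appearing in clusters that should not express them. Clusters of miscalled empty droplets look like heavily contaminated cells. For scale, if 10,800 barcodes carried 8% ambient RNA and the other 4,800 were pure background, the mean per barcode would be about 36%. SoupX does not take that simple average, and empty droplets contribute fewer molecules, so the actual inflation could be much smaller. Even so, nearly a third of the input is suspect.

More free RNA could itself cause the excess calls, so the second protocol may well be dirtier. But more debris could also cause them, and neither explanation establishes that its real cells contain anything like 27% ambient RNA. Replication would reproduce either effect.

The existing data can resolve this. Cell calling should be redone for all six libraries using barcode-rank plots and cluster markers, removing low-count groups that resemble the background while retaining small cells with a distinct identity. SoupX should then be rerun on the reclustered cells.

Until the gap survives that reanalysis, there is a substantial risk that miscalled droplets exaggerate it, and the conclusion should not yet be drawn.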